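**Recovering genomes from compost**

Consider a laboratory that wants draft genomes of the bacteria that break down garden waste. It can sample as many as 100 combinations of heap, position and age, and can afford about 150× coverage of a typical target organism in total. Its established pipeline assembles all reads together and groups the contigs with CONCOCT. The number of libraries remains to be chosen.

Sequencing everything looks thorough, but leaves 1.5× per library. When total depth is held constant in simulated communities, CONCOCT, MaxBin and MetaBAT become less accurate as libraries multiply. MetaGen, which fits a multinomial mixture to untransformed counts, becomes more accurate. Near 1×, its advantage is roughly 0.2 or more in adjusted Rand index. It suits projects that require many shallow libraries, provided the species differ in abundance pattern.

For CONCOCT, a reasonable opening design is 10–20 libraries from unlike conditions, such as fresh, hot and mature compost. Calculate coverage for each library individually, even after joint assembly, because merging erases the differences used in binning.

Laboratories do not all obtain the same trend, so rehearse the design. Divide 150× of synthetic reads among 5, 10, 20, 40 and 80 samples with compost-like variation, repeat with a few seeds, and compare both programs on precision, recall and adjusted Rand index. This laboratory should budget for 15 libraries at 10× and let the rehearsal adjust that number.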